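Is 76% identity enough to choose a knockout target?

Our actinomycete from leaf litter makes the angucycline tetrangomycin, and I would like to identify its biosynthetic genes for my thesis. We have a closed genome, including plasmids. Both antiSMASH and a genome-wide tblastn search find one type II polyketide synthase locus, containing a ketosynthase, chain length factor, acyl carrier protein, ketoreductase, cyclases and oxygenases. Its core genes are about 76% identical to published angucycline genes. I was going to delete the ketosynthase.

Yes, go ahead with that deletion.

Moderate identity causes trouble when it is used to choose among several type II clusters. Because core genes track ancestry, the producer may rank below a rival, and a weaker match carrying the distinctive tailoring genes becomes the better hypothesis for the whole molecule. Your closed genome has just one candidate, with the kinds of enzymes your compound needs, so there is no ranking to get wrong.

Annotate the locus as the putative tetrangomycin cluster and make an in-frame ketosynthase deletion. Grow the mutant and parent together in separate flasks of your production medium, then compare their extracts by LC-MS against your identified compound. Put an intact copy of the gene back into the mutant, with an empty vector as the control. The peak should vanish after deletion and return only with the gene.

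Sequence-based assignments have had mixed success across labs, so use that loss and rescue as your own check before dropping the word "putative."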